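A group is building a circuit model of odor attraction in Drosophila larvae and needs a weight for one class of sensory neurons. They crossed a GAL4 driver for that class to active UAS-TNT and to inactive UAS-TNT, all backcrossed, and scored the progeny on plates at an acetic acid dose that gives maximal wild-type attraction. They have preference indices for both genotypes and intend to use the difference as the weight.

Every larva here with the active TNT insertion also has the driver, so two effects are entangled. Let B be baseline preference with inactive TNT alone, D the driver's own effect, A the active strain's own effect, and N the effect of silencing. The expected means are:

- Inactive alone gives B.
- Active alone gives B + A.
- Driver with inactive gives B + D.
- Driver with active gives B + D + A + N.

The proposed weight therefore equals A + N. The active strain can apparently lower attraction by itself, despite backcrossing and a saturating dose, so A cannot be assumed zero. Evidence comes from one odorant and assay, so measure it.

Cross both TNT lines to the background strain. Pilot the three controls and fix the lowest dose at which all are robustly and similarly attracted, bringing A near zero. Then run all four genotypes together and calculate:

N = (driver with active − driver with inactive) − (active alone − inactive alone).

Use N, with its confidence interval, only if silenced larvae fall significantly below both driver with inactive and active alone. The weight applies only at that dose.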